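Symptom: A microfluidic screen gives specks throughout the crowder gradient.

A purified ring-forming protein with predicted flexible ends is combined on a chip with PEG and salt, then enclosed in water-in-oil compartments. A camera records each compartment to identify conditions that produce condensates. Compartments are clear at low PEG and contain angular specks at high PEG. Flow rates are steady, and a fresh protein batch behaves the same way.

Likely cause: Every compartment receives intact rings. These can lock away the regions needed for condensation and aggregate when crowded, so widening the gradient may only repeat a false negative.

Remedy: Off the chip, titrate urea using light scattering and circular dichroism. Select the minimum that separates the subunits while leaving their cores folded, as any excess weakens condensation. Put urea in the protein reservoir so that disassembly precedes the junction.

Supply urea in the other streams too. If the protein contributes a fraction f of the aqueous flow, the remainder needs (target urea − f × reservoir urea)/(1 − f). With equal flows, a 4 M reservoir and a 2 M PEG and salt stream deliver 3 M. That target rests on a single protein, so confirm your own.

Verification: Inspect images for spheres, including runs that omit urea, PEG with salt, or both. Run an assembly-defective mutant without urea, where condensates argue against a denaturation artifact.

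Limits: Skip this remedy if unfolding precedes dissociation or if condensation depends on oligomerization.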